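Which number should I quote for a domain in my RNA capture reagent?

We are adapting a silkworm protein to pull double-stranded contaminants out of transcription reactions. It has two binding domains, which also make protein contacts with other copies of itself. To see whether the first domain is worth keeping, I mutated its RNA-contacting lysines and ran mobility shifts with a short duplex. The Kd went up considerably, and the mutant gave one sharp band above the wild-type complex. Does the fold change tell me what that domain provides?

Your weaker binder makes the slower band, even though its chain is practically the same mass. With domains that also contact each other, that suggests the mutant may be multimerizing. This appears to happen in TRBP, but your protein needs its own test, because charge and shape affect migration too. A sharp band can still hold several copies.

Run wild-type and mutant complexes over a gel filtration column at three or more protein concentrations covering each binding transition, and immunoblot the fractions. Progressively earlier elution points to multimers, while a fixed peak suggests a defined complex. Include duplex alone, which can look deceptively large, and protein alone, which shows whether assembly requires RNA. Column masses are approximate, so turn to light scattering if the copy number is uncertain.

If stoichiometries agree, quote ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. If they differ, your fold change blends lost contacts with altered assembly, so quote apparent Kd values together with sizes. Before redesigning the reagent, measure binding by a first-domain deletion that you have confirmed is monomeric.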